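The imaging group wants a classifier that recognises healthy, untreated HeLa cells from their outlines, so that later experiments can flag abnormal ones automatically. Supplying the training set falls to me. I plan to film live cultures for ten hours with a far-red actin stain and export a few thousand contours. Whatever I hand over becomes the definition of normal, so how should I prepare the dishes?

Most people would start with a little SiR-actin and add verapamil if it looked dim. But live HeLa cells bleb and form actin aggregates within six hours even at 100 nM, and as early as one hour with verapamil. My classifier would learn those distorted outlines as healthy. SiR-XActin largely avoids these artefacts, so that is what I will order. I will add it to the medium at 1 µM about two hours before filming, leave out verapamil, and collect the contours without washing.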